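A plant microscopist who sees dim antibody staining naturally assumes that the wall contains little of the target sugar. But some antibodies perform poorly in the high-salt buffer that suits others, probably because salt interferes with their attachment. Comparing neighbouring sections in high and low salt tests that explanation.

More generally, a missing signal may reflect a concentrated ingredient that all the samples share.

**Exercise**

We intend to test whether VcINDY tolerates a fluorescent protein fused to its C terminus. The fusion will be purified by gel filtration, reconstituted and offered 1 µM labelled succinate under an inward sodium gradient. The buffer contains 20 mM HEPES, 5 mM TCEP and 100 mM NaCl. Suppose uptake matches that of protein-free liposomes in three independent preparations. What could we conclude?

**Solution**

All three repeats would share an additive thousands of times more plentiful than the substrate. At that ratio, a faint attraction to the protein can overwhelm the interaction being measured, and repetition merely reproduces the error. Absent uptake is our dim section, and TCEP our salt, although it probably acts more specifically, by presenting carboxylates as succinate does. Concluding that the tag destroys function could cost us a useful construct.

We could conclude nothing about the tag, because even ordinary VcINDY shows no uptake in 5 mM TCEP. Being bigger than succinate does not keep this tricarboxylate from inhibiting. Repeat the assay in 0.5 mM TCEP or 5 mM β-mercaptoethanol, both of which permit transport, and also without reductant. Include unfused protein and empty liposomes, verify final pH, and keep sodium and potassium equal. Suspect the fusion only if it remains inactive where the unfused protein works.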